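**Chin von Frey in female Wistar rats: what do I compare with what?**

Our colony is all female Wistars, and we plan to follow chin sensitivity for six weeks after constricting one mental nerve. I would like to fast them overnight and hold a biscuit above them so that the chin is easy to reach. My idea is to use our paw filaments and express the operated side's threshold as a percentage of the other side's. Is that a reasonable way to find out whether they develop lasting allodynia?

**Best answer**

Compare each side with its own baseline and with shams. In fasted, hand-fed male Sprague–Dawley rats, mental nerve constriction leaves the injured side's threshold stable while the uninjured side's roughly doubles over three weeks. Your percentage would then drop with no change on the operated side. Chin thresholds in those rats also lie near or above 15 g, where paw sets end.

Females, other strains and later weeks are untested, so assume neither the same thresholds nor a steady opposite side in your Wistars. This design shows which side moves in any case:

1. Spend 12 days teaching the rats to rear and eat biscuit continuously from your fingers, withdrawing it whenever they snatch. Drop non-learners and rats that consistently respond to the weakest filament.
2. Run sessions in the home cage after the overnight fast, blind to group, and feed the animals when you finish.
3. Begin with a set of 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Apply 8 g first, perpendicular to the skin, until it just bends. Go one filament weaker after a flinch or fast withdrawal, and one stronger otherwise.
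4. Work out the 50% threshold from six stimuli around threshold. Score non-responders as 40 g.
5. Record three preoperative baselines per side, which also tell you where your females' thresholds lie. Retest constricted and sham rats every few days after surgery.
6. Graph the raw values for each side through all six weeks, adding stiffer filaments if they bunch at 40 g.

A rise confined to the unoperated side cannot establish allodynia, although a flat operated side does not prove that sensation is normal either. Book the shams and baseline sessions now, and make your criterion for lasting allodynia a fall on the operated side, relative to its baseline and to shams, that persists to week six.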